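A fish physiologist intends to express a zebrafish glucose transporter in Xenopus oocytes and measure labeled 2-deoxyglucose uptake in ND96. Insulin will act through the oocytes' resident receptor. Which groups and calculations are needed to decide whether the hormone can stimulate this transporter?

The detail to notice is ND96's 2 mM K⁺. Human GLUT9a urate uptake shows no detectable insulin response in that buffer, though it roughly triples with insulin without K⁺. Whether this fish protein behaves likewise is unknown, so buffer must enter the calculation as a variable.

In buffer b, measured uptake is M(b) = W(b) + T(b), where W is the oocyte's background and T is the expressed transporter's contribution. Insulin could alter either, so every condition needs water-injected oocytes. Subtraction gives T₀(b) without insulin and T₁(b) with it.

The response is then T₁(b) − T₀(b), or T₁(b)/T₀(b) as a ratio. Keep both, since the denominator can vary with buffer. Neither predicts the response in another buffer.

Hence divide one batch between ND96 and a version with NaCl substituted for KCl, treating and assaying with and without 1 μM insulin. This reveals whether buffer matters, without identifying a mechanism.

Accept two negatives only if transport is linear and above background, and GLUT9a responds without K⁺ in that batch. If stimulation matches, retain ND96. If it differs, report both and continue where it is clearer.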